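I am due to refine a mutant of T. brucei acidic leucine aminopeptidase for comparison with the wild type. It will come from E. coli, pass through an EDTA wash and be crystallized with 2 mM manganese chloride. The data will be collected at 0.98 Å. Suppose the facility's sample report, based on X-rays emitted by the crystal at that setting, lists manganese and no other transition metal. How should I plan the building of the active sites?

This enzyme makes me pause, because it is the one that can hold what is most likely manganese after being treated with EDTA and crystallized with only zinc. In that situation, trusting the recipe puts the wrong element in the model, and an anomalous peak near 1 Å gives no warning because both metals produce one.

So I ask whether the added metal and the detected metal disagree. Here they don't. We are adding manganese, and the sample report, which is an X-ray fluorescence measurement, has manganese as its only transition metal. The excitation wavelength matters as well. At 0.98 Å the beam is energetic enough to excite zinc, so the lack of a zinc line at 8.64 keV is meaningful. Iron, cobalt, nickel and copper would also be excited.

If the report had another metal in it, or lacked the one we added, I would need to test each site. For zinc against manganese, that would mean comparing anomalous maps at 0.98 and 1.305 Å, across the zinc edge. With manganese as the only candidate, that second dataset has no question to answer.

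My work is therefore the ordinary sequence. I will process the single dataset with Friedel mates separate and refine the protein. Using those phases, I will calculate an anomalous difference map and inspect both sites in every subunit, since the spectrum cannot tell me which positions are filled. At each strong peak I will check that the ligands and distances suit manganese. Any site without metal density will stay empty, even if it is occupied in the wild type.

In the write-up I will cite the spectrum as evidence for the metal in this crystal, without claiming that it establishes the physiological cofactor. I will model the added manganese wherever the peak and geometry support it, finish refinement and go on to the comparison.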